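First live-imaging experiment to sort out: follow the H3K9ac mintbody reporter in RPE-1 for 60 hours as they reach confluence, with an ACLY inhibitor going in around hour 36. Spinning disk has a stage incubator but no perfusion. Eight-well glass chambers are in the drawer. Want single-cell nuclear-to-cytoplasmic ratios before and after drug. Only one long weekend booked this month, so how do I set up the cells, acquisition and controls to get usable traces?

I'd use a stable, modestly expressing line, image gently every 15 minutes and add the drug by hand. Perfusion is unnecessary, but I need to control evaporation and focus.

1. Beforehand, I'll rehearse growth in the same chambers and confirm by H3K9ac staining that the inhibitor works within 24 hours. For BMS-303141, I'd test 10, 25 and 50 µM. Serum acetate can bypass ACLY, so I'll try dialysed serum too.
2. I'll seed on fibronectin a day ahead, starting around 10,000 to 15,000 cells/cm² and adjusting for near confluence at hour 36. Each well gets 300 µL of phenol red-free medium. A red H2B marker would help tracking as mintbody contrast falls.
3. My eight wells will be three vehicle, three inhibitor, one inhibitor plus 5 mM acetate for rescue, and one 500 nM trichostatin A, which should raise the ratio. Vehicle matters most, because confluence itself may change acetylation.
4. I'll equilibrate for an hour at 37°C and 5% CO₂ with the humidifier full, then refill it daily. I'd use a 40× dry objective, hardware autofocus, three fields per well and one central plane, at low power for 100 to 200 ms. Extra fields imaged only at the start and end will reveal phototoxicity.
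5. Starting at 9 pm Friday puts dosing at 9 am Sunday. Between frames, I'll add 100 µL of warm, gassed 4× drug or vehicle, matching DMSO at 0.1%. Making these in conditioned medium from a spare chamber avoids a serum pulse. Then I'll recheck focus.
6. For traces, I'll subtract background, divide mean nuclear intensity by that of a thin cytoplasmic ring, omit mitoses and normalise each cell to its six hours before dosing. I'll compare treatments by well.

I'll watch the first two hours and reduce the light if cells bleach or retract. Finally, I'll fix the chamber for H3K9ac staining, which gives me an endpoint even if tracking fails.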